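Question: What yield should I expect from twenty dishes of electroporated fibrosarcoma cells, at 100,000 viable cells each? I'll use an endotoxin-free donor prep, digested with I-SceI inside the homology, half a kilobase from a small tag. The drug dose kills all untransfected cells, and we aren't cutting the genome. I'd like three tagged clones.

Best answer: People usually ask about background survivors, but your dose takes care of those.

What affects my estimate is that your DNA is linear before it ever meets a cell. A molecule must persist in order to integrate, and unprotected ends probably make that less likely. Your digest would then lower the yield that you expect it to raise.

Going by one fibrosarcoma line, expect about 35 colonies per dish, or 700 overall, and very likely no tagged clone. Circular donor cut inside the cells should give about 2,000, with perhaps one to eight targeted. Even then, only around a third might retain a tag so near the break, though that fraction is rough.

So move the site about 1 to 1.2 kb from the tag, and electroporate 10 micrograms of intact donor with about 13 micrograms of nuclear-localized I-SceI plasmid in 0.8 mL. Assuming one targeted clone per thousand colonies and two-thirds retention, three tagged clones take about 45 dishes on average. Plate extra, and confirm your colony yield with a pilot first.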